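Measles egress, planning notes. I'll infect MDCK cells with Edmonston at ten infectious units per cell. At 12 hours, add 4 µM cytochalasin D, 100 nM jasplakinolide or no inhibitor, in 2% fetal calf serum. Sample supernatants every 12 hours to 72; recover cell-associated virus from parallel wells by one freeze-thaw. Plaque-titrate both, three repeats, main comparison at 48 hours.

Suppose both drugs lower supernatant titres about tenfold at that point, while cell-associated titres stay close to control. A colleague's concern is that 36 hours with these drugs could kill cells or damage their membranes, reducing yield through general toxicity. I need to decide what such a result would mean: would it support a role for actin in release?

A plaque assay responds to infectious virus, so the supernatant titre reflects production, release and survival in the medium. The cell-associated titre reports whether infectious material is still being made. Measles remains mostly cell-associated, so blocking the small released fraction need not cause a noticeable build-up in the cells.

General toxicity is a fair concern after 36 hours of treatment. To explain a tenfold fall, however, it would have to remove roughly 90% of productive capacity, which should also depress the cell-associated titre. Leaky membranes would tend to spill virus into the medium, working against the observed difference. Cells might conceivably make a normal stock and then die, but treatment begins at 12 hours, before most progeny are made, so reaching control levels requires substantial production in the presence of drug. Some rounding or cell loss is plausible without accounting for this pattern. If actin had no role in release and the drugs merely harmed cells, both titres should fall together.

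Drug carried into the plaque assay could also selectively lower supernatant counts. However, a typical hundredfold to thousandfold dilution leaves only 4 to 40 nM cytochalasin D and at most 1 nM jasplakinolide, with further dilution or removal at overlay. That is unlikely to suppress plaques tenfold. Reduced spread is also a poor explanation, since ten infectious units per cell should infect nearly all susceptible cells before treatment.

The result would therefore support a role for actin in the release of infectious measles virus, and general toxicity would be an unlikely explanation. Agreement between two chemically unrelated drugs, one disrupting filaments and one stabilising them, points to a need for normal actin dynamics. The titres would not identify the exact late step, which could be transport to budding sites, maturation of the budding particle or its detachment.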